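To anyone monitoring coastal water, a copper intake seems a sensible way to keep an instrument free of growth. Unfortunately, copper leaches into the sample and can lower colour-based nitrate readings, probably by destroying an intermediate in the colour reaction. Clean standards still pass. Something introduced for an unrelated purpose has become part of the assay.

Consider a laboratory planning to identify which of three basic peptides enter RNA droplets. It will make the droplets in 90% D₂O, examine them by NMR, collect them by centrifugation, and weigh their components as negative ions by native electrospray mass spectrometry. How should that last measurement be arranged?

Here too, an ingredient serves one purpose and then travels on to a sensitive detector, where it can make real constituents read low. Heavy water corresponds to the copper, and the peptides to the nitrate, although the chemistry differs. D₂O can all but erase negative peptide ions from the spectrum, apparently by loading them with varying amounts of sodium. RNA remains visible, so the peptides would seem excluded from the droplets.

The laboratory should run matched H₂O samples, comparing both polarities at equal concentration and spray-tip size. A loss concentrated in negative mode, with extra sodium peaks, implicates the solvent. Where D₂O must stay, tips about 1 µm wide, ammonium acetate or collisional activation in the source can restore some signal.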